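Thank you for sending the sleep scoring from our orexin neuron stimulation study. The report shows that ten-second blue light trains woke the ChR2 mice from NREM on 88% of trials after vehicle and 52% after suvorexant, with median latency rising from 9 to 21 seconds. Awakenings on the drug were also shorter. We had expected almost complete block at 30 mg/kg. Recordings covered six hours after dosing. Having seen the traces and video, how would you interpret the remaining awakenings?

They may be real evoked awakenings, driven by orexin that outcompetes the drug and possibly by co-released glutamate, but that requires ChR2 mice to wake more than controls given the same drug and light. I don't have the traces or video in this conversation, so I'm going on your numbers. Fewer, slower and shorter awakenings suggest that suvorexant worked, and I wouldn't necessarily expect complete block at 30 mg/kg.

1. Incomplete receptor block is likeliest. Suvorexant is competitive, so a burst of orexin can overcome it, particularly as drug levels fall over six hours. Split the trials into two-hour bins against time-matched vehicle. Strong early block that fades points to clearance, in which case test from about 30 minutes to two hours after dosing.

2. Some awakenings are probably spontaneous. Mouse NREM bouts are short, and a 21 second latency from light onset falls well after the train ends. Score matched unstimulated NREM periods with the same response window, separately for drug and vehicle. If the drug baseline approaches 52%, your block was nearly complete.

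3. The light itself may wake some mice. Test fluorophore-only controls on both suvorexant and vehicle. A sedating drug can change the response to visible flashes, and neither undrugged controls nor sham trials will tell you whether suvorexant does. If light adds similar waking in both groups on the drug, you can't yet attribute the remainder to orexin neurons. Shielding the ferrule junction or lowering the power may help.

4. Glutamate from orexin neurons could supply the rest, since suvorexant leaves that transmission intact. Look for brief arousals during the train that persist at peak drug levels. Your longer median latency argues against this being the whole explanation.

I'd do the time split and the spontaneous baseline first, since neither needs new recordings. Plot latency distributions for each mouse, and separate microarousals from sustained waking with a fixed cutoff, such as 15 seconds. You may find that sustained waking was almost abolished.

If an excess remains, repeat with both groups in the early window with interleaved sham trials and 5, 10 and 20 Hz trains, adding a higher dose such as 100 mg/kg. An excess over drugged controls that shrinks with dose suggests residual orexin signalling. One that plateaus reliably above them would justify deleting Vglut2 in orexin neurons to test glutamate.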